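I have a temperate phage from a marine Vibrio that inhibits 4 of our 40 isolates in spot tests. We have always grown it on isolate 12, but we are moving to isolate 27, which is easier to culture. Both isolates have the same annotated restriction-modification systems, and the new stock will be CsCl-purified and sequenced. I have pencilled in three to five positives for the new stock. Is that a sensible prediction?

Your interval is much too tight. Changing the propagation host can shift a spot-test range severalfold, even from about 10% to 70% of a panel. You might see four positives or fewer, but allow for nearly 30, unless the resistant isolates lack the receptor.

Your checks cannot narrow that forecast. The suspected, though unproven, cause is host-dependent DNA methylation, which survives CsCl and escapes ordinary sequencing. Matching annotations do not establish matching enzyme activity.

If other phages have been grown on both isolates, use their shifts to estimate the direction and size of yours. Then measure it:

1. Grow the plaque-purified phage on each isolate.
2. Spot both stocks together at equal titre in triplicate, recording clear, turbid and absent zones.
3. Calculate Dice similarity: twice the shared positives divided by the sum of both stocks' positives.
4. If they differ, purify, retest and sequence both to check for soluble inhibitors, mutations and contaminating prophages.
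5. Swap hosts. A range that follows the latest host indicates a non-genetic effect.

Plate dilutions on any new positives, because concentrated spots can clear without replication.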